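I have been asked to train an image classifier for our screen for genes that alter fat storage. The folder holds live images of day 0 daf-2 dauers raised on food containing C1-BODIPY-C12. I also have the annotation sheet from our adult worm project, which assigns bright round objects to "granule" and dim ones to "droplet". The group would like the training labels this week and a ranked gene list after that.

The ranking will inherit whatever I put in those labels, and that sheet was written for another stage. Bright puncta in adults are reasonably suspected to be gut granules. In daf-2 animals that have just entered dauer, the bright round objects are predominantly lipid droplets. A classifier could match my annotations perfectly while ignoring much of the fat.

Before annotating in bulk, I need images of daf-2; glo-4 dauers, since they lack gut granules. I will request dye from L1, imaging about 48 hours after the shift to 25°C, and the screen's exact settings. If the bright pattern survives, I will label those objects as droplets. If it drops out, they were probably granules, and we will need to rank genes from fixed staining.

I should also check collection times, because droplet size peaks around 32 hours and uneven timing could produce false hits. The evidence behind the dauer assignment is slim, so I will ask for fixed BODIPY on the leading candidates to see whether their size differences hold.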